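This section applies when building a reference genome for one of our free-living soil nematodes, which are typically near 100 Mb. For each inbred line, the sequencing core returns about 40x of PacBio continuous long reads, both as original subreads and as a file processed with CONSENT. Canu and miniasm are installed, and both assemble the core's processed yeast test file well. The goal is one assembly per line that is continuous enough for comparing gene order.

The yeast test genome is roughly an eighth the size of a nematode's, small enough to hide a serious mismatch between corrector and assembler.

1. Supply Canu with the original subreads and let it correct them. Using CONSENT in place of that stage can lower NGA50, a measure of correctly assembled contig length, some ten- to thirtyfold and leave out a third of the genome.
2. Run miniasm separately on each file, then polish. Prior correction sometimes breaks up its contigs, while unpolished output keeps the errors of its reads.
3. Divide total length, and then length in contigs over 50 kb, by expected genome size. Both ratios should be near one. The second falls especially sharply in a collapsed assembly.
4. Repeat any collapsed Canu run on processed reads from the subreads before changing settings, because relaxing its filters is an unproven remedy.
5. Select on contiguity, misassemblies and base accuracy using the line's real reads. Simulations can favor Canu misleadingly, and the evidence is too limited to name a winner beforehand.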